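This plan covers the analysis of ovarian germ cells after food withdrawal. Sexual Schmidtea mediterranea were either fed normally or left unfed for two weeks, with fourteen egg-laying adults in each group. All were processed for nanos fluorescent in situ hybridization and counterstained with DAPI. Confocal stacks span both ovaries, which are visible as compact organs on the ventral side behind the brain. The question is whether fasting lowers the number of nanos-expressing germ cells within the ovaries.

We considered whether cell identity requires a second probe. It does in newly hatched animals, where the future ovarian region contains many probably somatic cells that express nanos without piwi-1. Our animals are adults with formed ovaries, and the large majority of nanos-positive cells inside those organs are germ cells. We will therefore count directly from the nanos channel and apply no correction factor.

Files will be coded to conceal the feeding group. The analyst will trace each ovary in DAPI before viewing nanos, which keeps the surrounding tissue, including nanos-positive yolk progenitors, out of the count. Within that boundary, every nucleus ringed by nanos signal will be recorded once, using the same threshold rule throughout.

The two ovaries will be summed, making the worm the unit of replication. We will report the difference in mean count between fed and fasted worms, with a 95% interval obtained by bootstrapping animals within groups. Body length will be presented alongside the counts, because planarians shrink when they are not fed.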